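# A shattered short-read assembly can grow while losing sequence

When assembling a heterozygous genome from short reads, you might expect a fragmented result to hold the same sequence in smaller pieces. With Illumina reads from the nematode *Halicephalobus mephisto* (about 1% heterozygosity), shattered assemblies filtered at 200 bp instead run about 50% longer than a PacBio-scaffolded reference while missing roughly 5–10% of it. Most of the excess lies in 200–1,000 bp fragments, and duplicated proteins outnumber fragmented ones. A 1 kb cutoff turns the surplus into a deficit and discards real genes, so filtering doesn't repair the assembly.

One setting can cause this. In Platanus 1.2.4 (starting k = 21, u = 1), a k-mer step of 1 shatters the assembly, while steps from 2 to 30 give contiguous ones. SOAPdenovo2 shatters at k = 23, 47 and 63 alike, so retuning doesn't always help. Don't assume that the same settings fail or are safe elsewhere. Whether the pattern extends to other species, inbred lines or long reads isn't established.

N50 and BUSCO completeness flag shattered assemblies as poor without revealing the expansion, and BUSCO duplication rises with Platanus but not with SOAPdenovo2. Shattered assemblies also show far lower heterozygosity when the reads are mapped back. Alleles assembling as separate contigs is a possible but unproven explanation, and other SNP-poor extra sequence could look similar. Don't purge contigs as alleles on this signal alone.

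A check that works is to assemble with several settings and compare total lengths at 200 bp and 1 kb cutoffs. Then map the reads back with BWA-MEM, call SNPs with BCFtools, and compare SNPs per base with GenomeScope's heterozygosity estimate from the raw reads. Sharp shrinkage with low heterozygosity marks the shattered, expanded assemblies.

Contiguous assemblies can still carry local errors, with spurious gene-category enrichment or depletion even at an N50 near 70 kb. For important gene families, compare length, depth and heterozygosity with matching regions of a trusted reference. Match at 98% identity, and try about 80% when seeking collapse. Extra length with lower depth and heterozygosity suggests expansion, and the reverse suggests collapse. Signals can be mixed, however, and genes can be missing with almost no change in depth or heterozygosity, so normal values don't clear a region. Finding local errors this way without a trusted reference isn't established.

If an assembly shrinks sharply at 1 kb and shows too little heterozygosity, reassemble with another setting or assembler instead of filtering it and carrying on.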